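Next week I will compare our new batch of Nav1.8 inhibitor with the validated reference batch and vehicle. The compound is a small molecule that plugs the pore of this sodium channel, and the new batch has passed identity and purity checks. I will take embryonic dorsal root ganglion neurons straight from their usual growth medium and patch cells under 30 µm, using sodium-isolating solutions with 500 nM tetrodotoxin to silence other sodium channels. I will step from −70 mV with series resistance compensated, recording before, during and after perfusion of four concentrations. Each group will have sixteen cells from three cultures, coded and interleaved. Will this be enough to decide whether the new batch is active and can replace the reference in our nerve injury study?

Growth medium for embryonic sensory neurons normally contains nerve growth factor, which keeps them alive and also regulates sodium channel expression. Its effect on Nav1.8 is to sustain expression, so taking cells straight from that medium favours a measurable current. Any variation in current density is largely removed by comparing each cell with its own baseline, and the bath solution washes away medium proteins that might bind the compound.

Tetrodotoxin at 500 nM silences the sensitive channels while sparing Nav1.8, which needs tens of micromolar for half block. It also spares Nav1.9 and much of the Nav1.5 present in embryonic neurons, so these could leave a residual current that makes the inhibitor look weak. However, holding at −70 mV largely inactivates Nav1.5 and drives Nav1.9 into slow inactivation, while Nav1.8, with an inactivation midpoint around −30 to −40 mV, remains mostly available. Any small remainder would affect both batches equally.

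The holding potential can also influence apparent potency if the compound prefers inactivated channels. That would matter for comparison with a value obtained under another protocol, but here the same molecule is tested at the same voltages in both groups. Rundown during successive perfusions could imitate block, yet the vehicle group measures that drift and washout provides a further check. Small cells and series resistance compensation limit voltage error.

Precision depends on the scatter between cells. Assuming a standard deviation of 0.25 in log half-blocking concentration, sixteen cells per batch gives a standard error for the difference near 0.09, or a 95% interval of about 1.5-fold either way. Interleaving within three cultures keeps culture differences from masquerading as batch differences. That is adequate to expose an inactive or materially weaker batch, particularly with identity and purity already established.

The comparison is very likely to settle the question and should proceed as designed. If the new batch gives concentration-dependent block matching the reference within that precision, it can replace it in the nerve injury study.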